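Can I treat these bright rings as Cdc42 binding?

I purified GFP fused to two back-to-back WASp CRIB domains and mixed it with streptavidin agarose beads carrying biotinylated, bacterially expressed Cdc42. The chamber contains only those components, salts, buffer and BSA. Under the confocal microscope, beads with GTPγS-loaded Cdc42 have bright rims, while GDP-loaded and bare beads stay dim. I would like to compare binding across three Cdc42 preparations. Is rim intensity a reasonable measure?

Your chamber contains no membranes, and that decides the matter. In living cells, this double-CRIB design can line the plasma membrane before stimulation, even at weak expression, so a resting rim cannot be assumed to mean active Cdc42. People imaging cells reduce that problem by separating the domains with the fluorophore or putting one domain on dimericTomato. Your probe has no plasma membrane to collect on, and the dim GDP and bare beads indicate that its binding depends on active Cdc42. Go ahead with the protein you have.

Use the same probe concentration, amount of Cdc42 per bead, incubation time and microscope settings for all three preparations. Focus on the equators of similarly sized beads and avoid saturated pixels. Measure mean intensity in a ring of fixed width, then subtract the corresponding bare-bead value. For each preparation, calculate nucleotide-dependent binding as the corrected GTPγS signal minus the corrected GDP signal.

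Run a short titration of immobilized Cdc42 to confirm that you are in the proportional range, and compare the preparations using averages from independent loading reactions.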